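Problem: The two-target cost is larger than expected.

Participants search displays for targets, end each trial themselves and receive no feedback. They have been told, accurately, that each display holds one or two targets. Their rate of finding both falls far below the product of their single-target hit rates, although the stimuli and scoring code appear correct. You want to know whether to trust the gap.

Such data arise from decisions about when to stop. Someone promised a target resists quitting until one turns up, which boosts single-target hits but scarcely affects finding both. The gap widens because the baseline rises.

Rerun with "zero, one or two targets", permit finishing without a response, and include blank trials. The likely reduction is uncertain, so inspect both accuracies separately and check that single-target misses are not mostly timeouts. Retain the promise only if the real task you are modelling guarantees a target, and confine your conclusion to that task.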